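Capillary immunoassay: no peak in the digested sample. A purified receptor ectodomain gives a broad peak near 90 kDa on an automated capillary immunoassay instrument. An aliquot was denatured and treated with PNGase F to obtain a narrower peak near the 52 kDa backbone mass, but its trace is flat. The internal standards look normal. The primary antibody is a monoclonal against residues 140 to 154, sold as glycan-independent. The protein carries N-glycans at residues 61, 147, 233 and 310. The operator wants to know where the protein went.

Suspect lost recognition first, because the glycan at residue 147 lies inside the epitope. PNGase F converts each glycosylated asparagine to aspartate, leaving a new negative charge. That can abolish antibody binding in a capillary just as on a membrane. "Glycan-independent" means only that the sugar is not required. Even if 147 is not a listed critical contact, a charge beside the contacts could disrupt binding. Digesting longer will not repair this.

1. Prepare untreated, mock-digested, PNGase F and EndoH aliquots with equal protein input, plus enzyme-only controls.
2. Run part of each on a gel and stain for total protein to judge digestion and recovery. Use the controls to identify enzyme bands, including PNGase F near 35 kDa.
3. Run the same samples on the instrument with the original antibody and, separately, an antibody against a tag or an epitope far from any glycan.
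4. Compare the readouts. A stained backbone band and a peak with the second antibody indicate that the first has lost recognition. If the band is present but both antibodies fail, check loading and capture in the capillary. If the band is also missing, suspect protein loss.
5. Read the EndoH sample separately. This enzyme leaves the asparagine intact with one sugar attached, so the signal may survive. It removes only high-mannose and some hybrid glycans, so expect a broad, shifted signal from mixed glycans and little shift from mostly complex ones.
6. Measure the digested protein with an antibody shown to tolerate digestion. Do not report the flat trace as zero protein.

The evidence for this failure is narrow, and the charge explanation is plausible but unproven. Some antibodies bind better after digestion. If the cause matters, compare binding to synthetic epitope peptides carrying asparagine or aspartate at position 147.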